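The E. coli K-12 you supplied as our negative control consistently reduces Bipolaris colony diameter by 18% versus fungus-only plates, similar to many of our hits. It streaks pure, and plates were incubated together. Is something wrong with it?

Probably nothing is wrong with it. K-12 isn't a known antifungal producer, but any growing bacterium uses nutrients, changes the pH and releases volatiles, which can plausibly slow Bipolaris by 18%. Your control is showing the background effect of bacterial growth, so hits near that value haven't yet shown specific antagonism.

For the next round, I would do the following:

1. Rescore the hits against K-12, keeping fungus-only plates as the growth reference. Prioritize isolates that clearly beat it across three independent runs, especially those leaving a persistent clear gap.
2. Standardize the inoculum, for example 5 µl at an OD600 of 0.1, spotted 3 cm from a 5 mm fungal plug. Heavy streaks exaggerate competition.
3. Measure the radius toward and away from the bacteria before the colonies touch. Reduction on both sides suggests volatiles, so leave plates unsealed and confirm with a divided plate.
4. Check the agar beside the bacteria with pH paper. E. coli acidifies sugary media and makes peptone media alkaline, so buffer if you see a large shift.

If few hits survive, retest on a second medium and try their cell-free supernatants, since antibiotic production depends strongly on the medium. Including a known antagonist, such as Bacillus velezensis FZB42, will show what a strong hit looks like on your plates.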